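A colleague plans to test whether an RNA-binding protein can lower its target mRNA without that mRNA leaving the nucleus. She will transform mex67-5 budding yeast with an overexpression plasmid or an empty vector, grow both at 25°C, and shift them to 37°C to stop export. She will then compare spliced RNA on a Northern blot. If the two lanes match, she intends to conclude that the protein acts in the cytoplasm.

Matching lanes could simply be two nearly empty lanes. For RPL22B, this block depletes the spliced mRNA by itself and hides repression, which reappears when the nuclear exosome gene RRP6 is deleted. Results differ between labs, so she should first measure her own target in empty-vector cells before and after the shift, normalised to SCR1.

If the remaining signal could show a severalfold drop, her strain is fine. If it is near the detection limit, she should run mex67-5 rrp6Δ beside both single mutants. The deletion must raise the signal, and a known repressor must lower it again.

Timing matters too, because three hours at 37°C sharply lowers spliced RPL22B in rrp6Δ alone. Sampling empty-vector cells at 15, 30, 60 and 120 minutes is a starting point for finding when old cytoplasmic mRNA has cleared but spliced RNA is still plentiful.

If the double mutant passes both tests, she should make her comparison there, confirming retention by in situ hybridisation. If it fails either, she should try a shorter shift or another assay.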